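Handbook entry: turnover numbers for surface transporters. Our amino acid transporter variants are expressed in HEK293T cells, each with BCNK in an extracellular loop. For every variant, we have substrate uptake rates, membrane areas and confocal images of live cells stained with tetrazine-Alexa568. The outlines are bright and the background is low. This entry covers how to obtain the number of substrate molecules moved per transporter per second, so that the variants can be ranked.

Measure the labeled fraction before dividing uptake by any count. If only a fifth of the transporters carry dye, counting dyes inflates turnover fivefold.

1. Fuse eGFP to a cytoplasmic end of each variant, and use these constructs for uptake too. This supplies a count independent of the reaction.
2. Stain pre-chilled cells with 1.5 µM dye for 5 minutes on ice, which limits internalization. Expect roughly 20% labeling at an exposed site. Solution kinetics predicts far more, but on cells a burst of 1-2 minutes gives way to a slow rise.
3. Do not chase saturation. Extra time, warmth and dye bring diminishing returns, and concentrations above about 1.6 µM can harm cells.
4. Measure each fluorophore's brightness, B = count rate / particle number, by fluorescence correlation spectroscopy in solution at your imaging settings. First react the dye with 500-fold excess BCNK for 30 minutes, because unreacted tetrazine quenches it.
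5. Image 15-40 cells in photon-counting mode below detector saturation. Use one membrane mask for both channels so that they describe the same molecules.
6. Compute N = mean counts / (pixel dwell time × B). Divide the eGFP value by 0.8, since some eGFP is dark.
7. Using that corrected value, calculate efficiency as N(dye) / N(eGFP). Density in an equatorial section is N(eGFP) / (πw₀z₀), where w₀ and z₀ are the lateral and axial focal radii.
8. Confirm that cells without BCNK barely stain and that efficiency is independent of expression. Either failure makes the calibration suspect.
9. Divide transporter-dependent uptake per unit membrane area by density to obtain turnover. Repeat for every variant, site and ligand state, because unequal labeling could reorder the ranking.

The 20% estimate has a narrow basis, and results differ among laboratories. Check it on your own transporter before relying on it.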